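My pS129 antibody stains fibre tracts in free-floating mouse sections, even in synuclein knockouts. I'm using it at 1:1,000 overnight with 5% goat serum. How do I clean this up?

Your antibody is most likely cross-reacting with another phosphoprotein. Phosphorylated neurofilament light is the classic culprit in white matter, especially with clone 81A, and extra blocking won't remove it, so changing antibody is the best fix.

1. Run a knockout section without primary. If the tracts are clean, the primary is responsible. If they still stain, suspect the secondary or detection system, and use a highly cross-adsorbed secondary, with anti-mouse Fab blocking for a mouse primary. For DAB, also quench peroxidase. For fluorescence, check an unstained section for autofluorescence.

2. Try a rabbit monoclonal such as EP1536Y or D1R1R at 1:1,000, 1:5,000 and 1:20,000 overnight at 4°C. These can have off-target staining too, so titrate on knockout and pathology-positive sections together.

3. Keep your goat serum, include 0.3% Triton X-100, and wash four times for 15 minutes with agitation. TBS is a sensible buffer for phospho-antibodies.

4. If you must keep this antibody, dilute it five to tenfold further and co-stain for neurofilament light. Confirm inclusions with p62 or an independent synuclein antibody, and exclude tracts from quantification using the same rule for every animal.

Choose the condition that leaves the knockout blank while retaining inclusions, then fix your exposure or DAB time. Loss of signal after phosphatase treatment won't prove specificity, because the cross-reacting epitope is phosphorylated too.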